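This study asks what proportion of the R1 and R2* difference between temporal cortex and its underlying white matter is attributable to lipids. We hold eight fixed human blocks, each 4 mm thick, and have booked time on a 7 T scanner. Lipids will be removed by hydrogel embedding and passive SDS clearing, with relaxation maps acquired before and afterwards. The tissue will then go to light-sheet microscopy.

The design must account for tissue volume. Cleared blocks can reach about three times their starting volume and remain enlarged after washing. A comparison made only in PBS therefore mixes lipid removal with dilution and probably overestimates the lipid contribution. We will also image the blocks after shrinking them back.

1. Baseline maps will be acquired in PBS. This and every later session will include a vial of the medium and measurements of grey and white matter volume.
2. After embedding, clearing and SDS washout, the blocks will be mapped in PBS again. We expect little contrast at this stage.
3. Before any staining, they will rest in 47.5% 2,2′-thiodiethanol (TDE) until volumes and rates stop changing. We will verify that both tissues are close to baseline size and acquire the final maps, in which contrast may partly reappear.
4. For R1 and R2* separately, contrast is defined as C = R(white) − R(grey), and fractional loss as 1 − C(after)/C(baseline). Tables will show the PBS value, which matches buffer, beside the TDE value, which matches volume.
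5. As an unvalidated check, we will compute [R(tissue) − R(medium)] × V/V(baseline) for each tissue and recalculate C. Agreement between corrected PBS and TDE contrasts will support dilution. Disagreement will suggest solvent effects or an inadequate model.
6. Vial measurements and echo decay curves will be reviewed, because TDE changes relaxation and carries protons of its own.
7. Adjacent tissue will be examined for iron loss, which matters most for R2*, and for retained lipid, since white matter clears slowest.

We will present neither loss as a pure lipid fraction. Support for recovery is sparse, qualitative and confined to aged human tissue, with shrinkage and solvent effects unresolved. Its magnitude will therefore be an outcome measured for each rate.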